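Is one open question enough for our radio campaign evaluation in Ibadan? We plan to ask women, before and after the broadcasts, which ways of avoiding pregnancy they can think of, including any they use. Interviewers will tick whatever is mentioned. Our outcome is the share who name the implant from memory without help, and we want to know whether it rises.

Keep your open question. Describing and asking about each method matters when estimating current use, where it can raise modern reports, including implants, at selected African sites. Results differ between labs, so people measuring use should check that in a local pilot. Your outcome is unaided recall, and a woman who needs the implant described to her has not recalled it unaided, whether or not she uses one. Use identical wording in both rounds, give no hints, and compare the shares who name it.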